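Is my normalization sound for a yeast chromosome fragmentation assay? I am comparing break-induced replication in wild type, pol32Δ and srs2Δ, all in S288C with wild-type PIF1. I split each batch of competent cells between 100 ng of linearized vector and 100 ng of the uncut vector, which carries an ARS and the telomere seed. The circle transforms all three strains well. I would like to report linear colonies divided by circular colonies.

Colonies from the linear vector require both DNA uptake and repair, whereas those from the circle require uptake and plasmid maintenance, so dividing corrects for competence. This can break down in pif1-m2, where a circle bearing a telomere seed may yield no transformants and a seed-free control is needed throughout. Your strains all have normal PIF1, and this kind of circle works in pol32 and srs2 mutants, so go ahead. Correct each count for the fraction plated, divide linear by circular, and compare with wild type over at least three independent experiments.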